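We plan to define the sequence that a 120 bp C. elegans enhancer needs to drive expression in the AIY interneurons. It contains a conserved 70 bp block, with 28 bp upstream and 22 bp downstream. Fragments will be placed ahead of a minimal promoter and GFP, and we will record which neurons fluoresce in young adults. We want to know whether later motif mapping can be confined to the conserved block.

Flank requirements will be judged by both removal and replacement at constant length, since an active core can conceal sequence that the whole enhancer needs. The worm twk-16 enhancer behaves this way. Without its flanks it labels DVA dimly, along with many other neurons, yet replacing either flank or both abolishes expression. This is known for one enhancer, with one promoter and one replacement per flank, so we will check whether ours does the same.

1. The reference will be the shortest fragment that retains AIY specificity, provisionally the full 120 bp.
2. We will build the 70 bp core and three 120 bp variants, replacing the upstream 28 bp, the downstream 22 bp, or both. Replacements will match the originals in length and base composition.
3. Every insert will enter the same vector site in the same orientation.
4. We will establish at least three independent lines per construct, selected solely by the transformation marker.
5. For each line, we will score the fraction of animals with AIY labeling and, separately, the fraction with labeling elsewhere. A difference from the reference will count only if it exceeds variation among lines.

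Why the two tests disagree in twk-16 is unsettled. The full element may depend on inputs from its flanks while the core has a differently controlled activity. Alternatively, the core may work only through its closer position to the promoter or a new junction with the vector. Our comparison will not distinguish these explanations, and the design is the same under each.

If all constructs match the reference, we will use the core in this reporter. If removal and replacement cause similar defects, we will retain the flanks. If they disagree, we will not describe the flanks as dispensable, and will map motifs within the intact enhancer.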